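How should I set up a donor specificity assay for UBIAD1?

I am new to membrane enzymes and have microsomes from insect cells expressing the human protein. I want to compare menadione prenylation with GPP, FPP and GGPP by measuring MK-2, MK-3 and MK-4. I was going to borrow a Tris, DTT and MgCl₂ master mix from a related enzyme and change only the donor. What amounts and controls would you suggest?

The MgCl₂ in that borrowed mix will influence which donor looks best. UbiA relatives generally need magnesium, but in your system, adding it tends to reduce MK-4 from GGPP while boosting the GPP and FPP products all the way to 30 mM. GGPP does best with no supplement. A single magnesium-rich mix therefore flatters the shorter donors.

Leave it out of the master mix and make a grid of three donors against five added MgCl₂ levels: 0, 0.1, 1, 10 and 30 mM.

Each 1 mL tube gets 100 mM Tris-HCl (pH 8.5), 1 mM DTT, 5 µg microsomal protein and 100 nM each of deuterated menadione and donor. Give it three hours at 37 °C, quench with ethanol, spike in internal standard and take a hexane extract for LC-MS/MS. Your negative controls are mock-infected microsomes and a tube without DTT, and neither should make much.

Work out the GGPP penalty at each level as 1 − (rate with MgCl₂ / rate without), paying particular attention to 1 mM and below. If FPP improves while GGPP declines, you probably aren't just damaging the enzyme. From then on, add magnesium only where you saw a benefit. Show specificity twice, once in a common buffer and once with each donor at its best, and label both with the magnesium used.

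If you move on to kinetics, choose concentrations on either side of about 30 nM menadione and 175 nM GGPP. That GGPP Km is an extrapolation, so go considerably higher.

Don't describe the enzyme as metal-independent unless chelation and add-back support it, since microsomes bring their own magnesium. Also, not every lab sees the same behavior. Trust your grid, check whether your pH optimum really is 8.5–9.0, and redo both tests if you change the preparation or use much more donor.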